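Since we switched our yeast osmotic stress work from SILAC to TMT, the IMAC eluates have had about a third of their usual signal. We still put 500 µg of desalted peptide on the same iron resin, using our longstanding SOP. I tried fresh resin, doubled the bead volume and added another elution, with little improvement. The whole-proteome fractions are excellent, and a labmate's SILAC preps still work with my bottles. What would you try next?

I'd try a milder loading buffer. TMT-labeled phosphopeptides can pass through iron resin under conditions that suit unlabeled ones, even 6% acetic acid. That fits your labmate's success, and fresh resin and extra elution have made capacity and recovery from the beads unlikely explanations.

Using your original bead volume, equilibrate and load in 0.5% acetic acid without acetonitrile, near pH 3. Wash with 1% TFA in 80% acetonitrile, then 0.5% acetic acid, and elute as usual. This recipe is for silica Fe-NTA tips and six-plex TMT, so test it with your resin and tags.

The other suspect is carryover from labeling and quenching. Hydroxylamine and its reaction products can interfere with iron, and leftover buffer can raise the loading pH. Your whole-proteome fractions get extra cleanup through fractionation, while your labmate's preps never meet these reagents.

If your desalting comes before labeling, add another afterward. Dry off the acetonitrile, acidify to pH 2 to 3, and load onto a 50 to 100 mg C18 cartridge. Wash with several milliliters of 0.1% TFA, elute in 50 to 60% acetonitrile, and dry. Redissolve fully in loading buffer and check the pH.

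To locate the loss, split one digest four ways: unlabeled, labeled as usual, labeled with the extra cleanup, and labeled with cleanup plus mild loading. Enrich equal amounts, about 100 to 200 µg with beads scaled accordingly, and compare MS1 signal and phosphopeptide specificity. Rescue by cleanup points to carryover, and rescue only with mild loading points to the buffer. You can also desalt and re-enrich an old flow-through in 0.5% acetic acid, where plenty of phosphopeptides would confirm failed binding.

If the unlabeled portion is also poor, look at what changed upstream. Separately handled TMT samples may wait longer before denaturation, or the new lysis buffer may lack phosphatase inhibitors. Quench cultures rapidly with cold TCA and lyse under denaturing conditions. Confirm the 500 µg after the final desalt, too, since labels can bias peptide assays.

If MS1 signal is fine and only identifications or reporters are low, adjust acquisition. Labeled phosphopeptides tend to carry more charge and fragment less informatively, so try high-resolution HCD MS2 with longer injection times, and check the TMT search settings.

Should only the labeled portions stay poor, enrich each sample first and label the eluates. That adds some enrichment variability but uses your proven SOP and much less reagent.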